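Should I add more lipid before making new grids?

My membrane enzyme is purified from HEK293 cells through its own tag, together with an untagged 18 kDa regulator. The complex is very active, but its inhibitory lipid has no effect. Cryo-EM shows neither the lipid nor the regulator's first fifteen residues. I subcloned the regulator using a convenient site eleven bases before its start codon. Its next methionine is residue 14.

Best answer: Most people would add lipid and try focused classification, but neither can recover residues that were never made. Those eleven bases may shift initiation to methionine 14, giving a regulator about 1.4 kDa shorter that still assembles. Reclone without them, keeping the native second residue and no N-terminal tag. Also express a deliberate residue-14 start. Compare both with your current complex on a high-resolution gel and in lipid titrations. Intact regulator should run above the deletion. The mechanism is unproven, so confirm doubtful bands by mass spectrometry before making grids.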